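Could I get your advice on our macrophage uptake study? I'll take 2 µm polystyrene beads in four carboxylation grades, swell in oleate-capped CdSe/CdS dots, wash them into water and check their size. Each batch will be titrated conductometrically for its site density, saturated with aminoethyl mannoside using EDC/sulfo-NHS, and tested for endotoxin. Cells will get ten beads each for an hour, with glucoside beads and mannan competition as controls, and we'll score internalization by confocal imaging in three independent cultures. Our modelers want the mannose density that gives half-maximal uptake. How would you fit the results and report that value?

The fit will only be as good as its density axis, and yours currently counts acid groups before coupling. Conductometric titration gives a surface density when the particle is clean and hard, with its acids on the outside. Swelling can rearrange the carboxylated chains, and exposed oleate or dots may also consume titrant. Even an accurate count includes sites that hydroxide reaches but a mannoside cannot. Excess sugar does not guarantee full conversion either, because activated esters hydrolyze and crowded sites tend to couple less efficiently. I think there is a substantial risk that your four grades carry less mannose, over a narrower range, than the titrations imply. A plateau in coupling could then look like saturation of uptake.

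The other concerns are better covered. Leftover charge will vary by grade and could engage scavenger receptors, but matched glucoside beads and mannan competition address that. Your size check should catch lasting swelling, and confocal counting of 2 µm beads is fairly insensitive to differences in dot brightness.

I would therefore measure mannose on each finished, washed batch. Hydrolyze a counted aliquot in 2 M trifluoroacetic acid at 100 °C for about four hours and quantify the released sugar chromatographically, using glucoside beads spiked with mannoside to establish recovery. At one mannose per square nanometer, 10⁸ beads yield about 2 nmol.

Fit internalized beads per cell, minus the matching glucoside value, against that measured density. With only four densities, use a Hill curve with a zero baseline, a shared midpoint and slope, and a plateau for each culture. Report the midpoint as total coupled mannose per square nanometer, at ten beads per cell for one hour, with a profile-likelihood interval. If the grades do not span both the rise and the plateau, give your modelers a bound and the individual points instead.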